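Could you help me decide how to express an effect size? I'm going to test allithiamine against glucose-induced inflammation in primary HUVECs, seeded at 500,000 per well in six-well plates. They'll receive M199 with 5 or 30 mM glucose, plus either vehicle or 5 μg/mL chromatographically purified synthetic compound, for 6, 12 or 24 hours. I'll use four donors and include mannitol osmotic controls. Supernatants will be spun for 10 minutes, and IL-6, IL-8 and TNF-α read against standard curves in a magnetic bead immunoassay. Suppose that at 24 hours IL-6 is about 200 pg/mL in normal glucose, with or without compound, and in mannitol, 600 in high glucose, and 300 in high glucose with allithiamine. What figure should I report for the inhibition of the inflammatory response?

The choice depends on which part of the IL-6 signal counts as the response. Your cells release 200 pg/mL without any challenge, and mannitol leaves that unchanged, so the extra 400 pg/mL in high glucose can be attributed to glucose itself and not to osmolarity. Allithiamine removes 300 of those 400.

Before calling that inhibition, I would consider whether the compound simply leaves fewer working cells. Your dose is roughly 14 μM, and a reactive disulfide could in principle stress endothelium. However, explaining a fall from 600 to 300 that way would require losing about half of the secretory capacity, and the same dose leaves IL-6 at 200 in normal glucose. Substantial general toxicity should have lowered that value too. The same comparison argues against the compound interfering with the bead assay. Toxicity confined to high glucose is not strictly excluded, but nothing here suggests it, and loss on that scale would usually be obvious in the monolayer. A cell count or LDH measurement at harvest would document this.

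I would report that allithiamine inhibited the high-glucose-induced increase in IL-6 by 75% at 24 hours, calculated as (600 − 300)/(600 − 200). Because the compound does not shift the baseline, comparing each treatment with its own normal-glucose control gives the same answer, with a rise of 100 against a rise of 400 pg/mL. The 50% figure describes the fall in total IL-6, including basal secretion, so use it only with that label. Calculate the percentage within each donor, and give the mean and confidence interval alongside the absolute concentrations. Describe it specifically as inhibition of the IL-6 response, and treat IL-8 and TNF-α separately, quoting a percentage only where glucose produces a clear rise within the assay's quantifiable range.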